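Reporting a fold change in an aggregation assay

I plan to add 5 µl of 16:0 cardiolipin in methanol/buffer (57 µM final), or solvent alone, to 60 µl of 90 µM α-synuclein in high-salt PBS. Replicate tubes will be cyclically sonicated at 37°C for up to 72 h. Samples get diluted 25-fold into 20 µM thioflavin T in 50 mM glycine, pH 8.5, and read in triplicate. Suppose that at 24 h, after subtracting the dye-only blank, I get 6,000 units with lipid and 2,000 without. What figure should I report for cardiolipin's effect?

Thioflavin T brightens when its internal rotation is restricted, which happens strongly on amyloid but can also happen on anionic lipid. Your dye-only blank would miss that contribution, so it is worth asking whether cardiolipin could supply the extra 4,000 units without any extra fibrils.

After dilution you have about 2.3 µM cardiolipin, 3.3 µM protein and at most 0.3% methanol. The methanol is matched in your control and is negligible at that level. Saturated 16:0 cardiolipin has no relevant chromophore, and a couple of micromolar lipid should give little scatter or dye enhancement compared with fibrils. It would need to produce twice the entire control signal to explain your difference, which is unlikely if that control has appreciable aggregation. Nor is there enough lipid to deplete 20 µM dye substantially. A lipid artefact should also appear at time zero or in sonicated lipid without protein, so either makes an easy check.

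Fibrils formed with lipid could differ in brightness per unit mass, and a single time point depends on where each reaction sits on its growth curve. That limits conversion of the ratio into fibril mass or a rate constant, but leaves the fluorescence comparison intact.

Report a threefold thioflavin T signal at 24 hours relative to solvent control (6,000/2,000, a 200% increase), consistent with cardiolipin promoting α-synuclein aggregation. Use lag times or half-times from the full time course to describe how much it accelerates the reaction.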